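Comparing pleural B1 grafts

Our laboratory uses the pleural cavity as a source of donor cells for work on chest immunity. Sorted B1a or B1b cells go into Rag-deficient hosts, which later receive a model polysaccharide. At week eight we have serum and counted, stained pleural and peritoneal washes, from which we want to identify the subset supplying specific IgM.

Endpoint antibody comes from the graft as it has developed, and B1a grafts may come to include B1b cells.

1. Separate gated B1 cells by CD5 in every host, because group labels and total B counts conceal mixing.
2. Multiply each subset's live-cell fraction by live wash yield, since percentages ignore graft size.
3. Plot specific IgM against each count and their sum, within groups, to distinguish a subset association from general engraftment.
4. Confirm whether mixing occurs here, because the limited evidence concerns peritoneal cells and reports from other laboratories conflict.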